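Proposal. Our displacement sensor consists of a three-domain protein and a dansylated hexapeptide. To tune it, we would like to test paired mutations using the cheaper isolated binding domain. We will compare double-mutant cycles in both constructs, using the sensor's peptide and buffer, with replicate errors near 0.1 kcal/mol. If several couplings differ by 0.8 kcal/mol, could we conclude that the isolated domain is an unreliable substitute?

Review. Precision is the obvious concern, but 0.8 kcal/mol comfortably exceeds the propagated error of about 0.14.

I also paused over the reliance on one minimal, labeled ligand. Because couplings characterize a particular complex, differences between constructs can shrink or vanish with a longer peptide, even one of similar affinity. This misleads when a result obtained with the fragment is presented as a general effect of the neighboring domains.

Your conclusion makes no such extension. The dansylated hexapeptide is the working component of the sensor, so the complex being measured is the one you need to understand. The differences might well disappear with fifteen residues, yet the isolated domain would still mispredict how those mutations combine in your device.

The conclusion would stand, and I recommend proceeding as written. State it for this peptide and label, and if the differences appear, do the tuning in the three-domain protein.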